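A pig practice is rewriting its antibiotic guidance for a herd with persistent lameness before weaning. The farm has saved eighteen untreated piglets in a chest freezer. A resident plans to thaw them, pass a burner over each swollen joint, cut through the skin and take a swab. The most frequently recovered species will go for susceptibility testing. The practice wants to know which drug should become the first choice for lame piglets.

**Question 1. Why should she apply 70% alcohol to the skin before flaming it?**

A quick flame can spare bacteria in hair and creases, and these may have multiplied during thawing. Her plan could therefore select a drug against skin flora. She should clean the site, apply the alcohol, let it evaporate, remove the bottle and wipes, and flame for 2–4 seconds. She then cuts with a fresh sterile blade and swabs the synovial membrane, avoiding the wound edges.

**Question 2. Which isolates deserve susceptibility testing?**

Considerable contamination will persist, so she should first swab a normal-looking opposite joint in each piglet. A species about equally frequent in control and swollen joints is a doubtful target, although controls can themselves be infected. The drug choice should rest on known pathogens growing pure, at least moderately, from joints with lesions.

**Question 3. How can she check her sampling?**

She should divide mixed cultures by joints sampled, separately for affected and control joints. Alcohol may roughly halve that fraction, but the evidence is limited. If it stays high, she should consider aspirating freshly euthanized cases.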